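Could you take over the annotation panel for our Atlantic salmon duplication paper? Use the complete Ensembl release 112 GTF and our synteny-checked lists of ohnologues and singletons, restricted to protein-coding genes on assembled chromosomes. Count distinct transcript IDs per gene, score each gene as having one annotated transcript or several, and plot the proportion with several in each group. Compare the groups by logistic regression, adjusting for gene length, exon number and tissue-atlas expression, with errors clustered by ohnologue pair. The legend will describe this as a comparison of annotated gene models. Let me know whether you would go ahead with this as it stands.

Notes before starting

Before I agree, I need to be satisfied that a gap between ohnologues and singletons would mean what the legend says. Ensembl builds salmon transcript models largely from sequence evidence, so long, exon-rich, well-expressed genes have more chances to acquire a second model. Retained duplicates could easily be enriched for those features. But length, exon number and atlas expression are already in the regression, and scoring one against several stops a few heavily annotated genes from dominating.

Sequence similarity is the more salmon-specific worry. Regions that rediploidised late still have very similar homeologues, where reads can map ambiguously and copies can collapse in the assembly. Restricting to assembled chromosomes and using synteny-checked lists should limit false singletons. Ambiguous evidence might still add or remove a transcript model for some ohnologues, which would matter if we claimed that they really splice more or less. Our claim is about annotated models, however, and those are precisely what the GTF records.

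Could the two groups have been counted on different terms? Both come from one complete release, so I am neither mixing annotation sources nor using a file reduced to canonical transcripts. Counting distinct IDs avoids inflation from repeated exon rows. Some transcripts of protein-coding genes may be noncoding or differ only at their ends, but they are still annotated transcripts, and we say nothing about protein diversity.

That leaves dependence between genes. The two members of a pair share ancestry and much of their structure, so treating them as independent would make the intervals too narrow. Clustering by pair deals with that, with each singleton naturally standing as its own unit, and there should be thousands of clusters to support the estimate.

I am confident that the analysis supports the description it will carry, whichever way the difference falls. I will reply that I am going ahead as it stands, then build the counts, plot the two proportions and report the adjusted comparison under the proposed legend.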